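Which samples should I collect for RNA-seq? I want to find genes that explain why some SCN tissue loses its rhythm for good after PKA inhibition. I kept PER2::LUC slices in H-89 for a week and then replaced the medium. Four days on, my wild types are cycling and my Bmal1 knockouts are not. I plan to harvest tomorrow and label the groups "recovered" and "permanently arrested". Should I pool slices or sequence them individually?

Your knockouts have had only one medium change. After prolonged H-89, Bmal1-null slices typically stay quiet until a second, regardless of the drug's reversibility or how well wild types recover. Your "permanently arrested" group may be nothing of the kind.

Delay the harvest. Move both genotypes into fresh drug-free medium with luciferin again, record at least one more week, and label each slice by whether repeated peaks return, however unevenly. The evidence is limited, so let those traces decide. You may have few arrested slices left to sequence.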